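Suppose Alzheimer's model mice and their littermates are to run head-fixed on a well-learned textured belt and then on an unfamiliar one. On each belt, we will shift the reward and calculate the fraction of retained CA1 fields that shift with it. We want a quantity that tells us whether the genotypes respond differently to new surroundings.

Call the first-belt fraction F and the new-belt fraction N. Between them, both newness and history change, so N − F cannot isolate newness. History matters: on at least one belt rig, increased reward following outlasts familiarisation.

Therefore measure T in another group, after second-belt training matches first-belt laps:

N − F = (N − T) + (T − F).

The first term fades with training. The second persists, so it cannot reflect novelty alone. Since laboratories disagree, check whether yours exceeds zero. Keep F and T unpooled, and compare genotypes on each term.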